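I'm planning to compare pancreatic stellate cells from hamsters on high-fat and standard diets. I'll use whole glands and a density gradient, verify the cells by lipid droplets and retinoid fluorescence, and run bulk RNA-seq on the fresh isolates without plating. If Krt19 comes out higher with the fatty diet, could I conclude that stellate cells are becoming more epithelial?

Best answer: People will warn you about activation on plastic, but your cells will never be plated.

I'd ask instead whether your identifying traits belong to just one cell type in this material. When another type shares them, its ordinary features look like new behaviour in the target. At zebrafish tail wounds, a supposed macrophage reporter also lights some neutrophils, so a change in neutrophil numbers can be read as a macrophage response.

Your equivalent could be mesothelium, which covers the pancreas and expresses Krt19. A larger share of it in one group would mimic your transition without any stellate cell changing.

So you couldn't conclude that yet. Briefly cultured mouse preparations can be around a third mesothelial while passing both your checks. The evidence is narrow, and fresh hamster isolates need their own test. Compare mesothelial Msln and Upk1b with fibroblast Dpt in every sample, and count GPM6A-positive cells with an antibody validated on hamster mesothelium. If the mesothelial markers rise with Krt19, suspect composition. In mice you would add SCA1 selection to the sort. In hamsters, validate a fibroblast gate that depletes Msln and Upk1b, then see whether the Krt19 difference survives.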